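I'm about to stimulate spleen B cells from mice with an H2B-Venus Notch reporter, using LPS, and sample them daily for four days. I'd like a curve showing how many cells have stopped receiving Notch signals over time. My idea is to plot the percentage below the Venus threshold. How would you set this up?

That curve would count cells as unsignaled when all you know is that they are dim. About half of marginal zone B cells in such mice are already dim with high Hes1, a Notch target. Division then dilutes Venus, and even among equally divided cells in LPS, those further into plasma cell differentiation are more often dim. Add a division dye at plating and stain CD138 and Hes1 at each harvest. Compare days within matching generations and CD138 levels, label the axis "Venus-low," and plot Hes1 for dim and bright cells alongside.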